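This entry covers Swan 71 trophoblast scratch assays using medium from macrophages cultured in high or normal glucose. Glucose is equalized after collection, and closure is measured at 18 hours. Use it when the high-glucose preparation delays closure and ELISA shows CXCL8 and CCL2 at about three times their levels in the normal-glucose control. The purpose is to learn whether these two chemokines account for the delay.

1. Aim to neutralize only the extra two thirds. Trophoblasts appear to need the remainder, so saturation can mask recovery.
2. Scratch-test each antibody and the pair in doublings from 0.125 to 2 µg/mL, because the useful window may be narrow.
3. Dose both media alongside IgG-matched isotypes to expose suppression of normal migration.
4. Keep the lowest dose that restores closure to about the normal-glucose isotype level without slowing controls.
5. Check that graded recombinant chemokines slow control wells, since the supporting evidence is thin.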